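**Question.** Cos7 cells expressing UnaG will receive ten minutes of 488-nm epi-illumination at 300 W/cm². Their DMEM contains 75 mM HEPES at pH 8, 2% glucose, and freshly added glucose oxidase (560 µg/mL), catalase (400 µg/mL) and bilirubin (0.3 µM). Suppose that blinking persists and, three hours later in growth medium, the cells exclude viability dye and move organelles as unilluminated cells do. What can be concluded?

**Model answer.** Long, intense illumination of a photo-oxidizable label invites caution. With plentiful oxygen, UnaG's flashes are brief and dim, and cells can freeze while looking intact, probably because of reactive oxygen species.

Here, however, the enzymes deplete oxygen while bilirubin renews the label. In this medium UnaG keeps blinking, with about fivefold slower off-switching than in air, and Cos7 cells are known to survive over three hours after up to 15 minutes at this intensity. The cell line, dose and follow-up all fall within those conditions, and continued movement excludes freezing.

The result can be taken at face value. The method sustained blinking and left the cells alive and moving at three hours, so imaging can proceed with this medium and dose unchanged.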